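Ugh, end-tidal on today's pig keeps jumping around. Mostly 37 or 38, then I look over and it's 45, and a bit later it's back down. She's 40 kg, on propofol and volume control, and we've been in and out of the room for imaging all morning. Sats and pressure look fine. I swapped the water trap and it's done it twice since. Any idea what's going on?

My best bet is the imaging, if you're pausing the ventilator for breath holds or disconnecting her to move her. CO2 builds up during the pause, so the first breaths afterwards can easily read 45, then settle over a minute or two. That's harmless, and a new water trap wouldn't change it.

Pull up the CO2 trend and compare the spikes with the scan timestamps. If each follows a pause, you have your answer. You can confirm it with a 20 to 30 second hold while watching the next few breaths.

If it also happens during uninterrupted ventilation, I'd check these in order:

- She may be getting light and breathing against the ventilator. Look for notches in the CO2 plateau, an irregular pressure trace or a rate above the one you set. Check jaw tone and the propofol line, especially after moves, then deepen her or add analgesia, since propofol provides none.
- Her ventilation may be dropping intermittently. A tube or hose kinked by table movement can make the ventilator hit its pressure limit and cut breaths short. Compare exhaled volume and peak pressure during a spike with baseline, then free the tubing or suction. Check that automatic sighs are off too, as they can give odd single readings.
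- She may be rebreathing. Inspired CO2 will be above zero during the episode. On a circle system, look for a sticking valve or spent absorber, and turn up the fresh gas flow while you sort it out.

Malignant hyperthermia is very unlikely on propofol with CO2 that comes back down by itself, but take her temperature if it starts climbing steadily. If it stays above 45 for five minutes or so without explanation, run a blood gas.

Otherwise, leave the ventilator settings alone, since 37 to 38 is fine. Log each hold, and take study readings beforehand or at least three to five minutes afterwards, once she's back at baseline.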